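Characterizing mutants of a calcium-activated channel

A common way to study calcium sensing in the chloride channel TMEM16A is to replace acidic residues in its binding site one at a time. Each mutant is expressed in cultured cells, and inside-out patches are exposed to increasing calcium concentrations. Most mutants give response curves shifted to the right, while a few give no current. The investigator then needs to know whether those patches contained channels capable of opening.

The mutations lie in the very site through which calcium acts, so calcium cannot provide an independent test of function. A charge reversal can move the half-activating concentration (EC50) from about 1 µM to several millimolar, or abolish the response even at 10 mM. Strontium, another hard ion that prefers oxygen ligands, is weakened by the same changes.

The positive control should be the activator least affected by the mutations, and potency on wildtype does not tell you which that is. Cadmium is roughly a thousand times weaker than calcium on wildtype TMEM16A, yet its EC50 generally remains submillimolar to millimolar in single mutants. It can therefore open channels that neither calcium nor strontium can, and it needs no introduced cysteine.

Prepare 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES at pH 7.2, without EGTA or other chelators. The millimolar dose is essential, since 100 µM barely activates even wildtype.

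Next, test 10 µM to 10 mM cadmium at +60 mV on wildtype and the most impaired mutants. Fit I = Imax/[1 + (EC50/c)^h], where I is current, Imax its maximum, c concentration and h the Hill coefficient. If there is no plateau, report the EC50 as a lower bound.

In each subsequent patch, complete the calcium series before applying cadmium. Confirm that the current reverses on washout and does not appear in untransfected patches.

A response to cadmium alone indicates that channels reached the membrane and can open, but have impaired calcium activation. Failure of both ions is inconclusive, especially after rundown. The cadmium current need not be maximal, and it does not show that the calcium site is intact.

This procedure rests on single mutants of mouse TMEM16A. For combined mutations or other channels, screen chemically different ions first, because cadmium blocks some channels.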